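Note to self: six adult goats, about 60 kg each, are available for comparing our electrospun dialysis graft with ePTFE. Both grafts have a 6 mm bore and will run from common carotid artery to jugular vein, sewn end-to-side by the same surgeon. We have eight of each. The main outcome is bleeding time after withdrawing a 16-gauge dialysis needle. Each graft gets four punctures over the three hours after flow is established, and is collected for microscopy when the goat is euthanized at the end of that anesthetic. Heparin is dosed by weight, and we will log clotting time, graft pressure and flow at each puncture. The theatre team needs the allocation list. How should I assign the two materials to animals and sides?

There are six goats, each with two carotids and two jugulars, and eight grafts of each material. Bleeding time after needle withdrawal reflects how the wall closes, but also heparin effect, platelet function, pressure and compression. Dosing by weight won't equalise those, so with three goats per material, a couple of slow clotters could pass for a poor graft.

Putting both materials in every goat makes them share the same blood and systemic pressure. It uses six of each and leaves two spares apiece. The four punctures improve each graft's estimate, but they remain repeated measurements within six pairs.

Could bilateral grafts themselves mislead me? Two 6 mm shunts will raise cardiac demand and may lower pressure, but I expect goats this size to tolerate that for three hours, and pressure and flow are being logged. End-to-side anastomoses preserve carotid continuity, and the terminal design removes concerns about chronic heart failure. Neither material seems likely to alter clotting enough to affect its neighbour so quickly.

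Side could matter through the surgeon's access. Order could matter more, because heparin wears off and the first graft has longer contact with blood. Both need balancing, although six animals cannot fill the four combinations equally.

I would give every goat both grafts, drawing animal identities at random for slots one to six. Slots one and two get electrospun on the left, sewn first, and slot three gets it on the left, sewn second. Slot four gets electrospun on the right, sewn first, and slots five and six get it on the right, sewn second. The opposite side always gets ePTFE. As precautions, I would open both grafts together, and puncture them in closely spaced pairs with identical compression, alternating which goes first. I'm confident that comparing within each goat is the best use of these animals, though six pairs could still miss a small difference.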